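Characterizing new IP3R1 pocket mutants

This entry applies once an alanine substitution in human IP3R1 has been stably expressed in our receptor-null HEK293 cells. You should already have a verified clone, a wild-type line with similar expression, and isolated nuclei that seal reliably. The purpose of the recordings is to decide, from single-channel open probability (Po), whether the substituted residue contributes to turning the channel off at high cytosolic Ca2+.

1. Record both genotypes in Mg-free solution containing 100 µM Na-ATP and 1 µM IP3. This choice matters most. The ATP EC50 is roughly 150 µM, and saturating ATP can erase an inhibition defect.
2. Test 0.05, 0.2, 1, 10, 30, 100 and 300 µM free Ca2+, because inhibition arrives later in low ATP. Extend the series until wild-type Po drops, and replicate most heavily there.
3. Add a 5 mM ATP series. Masking is documented for only one site, so each mutant needs its own check.
4. Use a suitable chelator, and calculate and measure free Ca2+ in every solution, since changing ATP changes Ca2+ binding.
5. Verify differences at 10 µM IP3. This is only confirmation, because adjusting IP3 cannot reveal what high ATP hides.
6. Fit the rising and falling limbs with separate Hill curves to distinguish their effects. Normal activation with elevated falling-limb Po indicates selectively weakened inhibition.
7. Omit IP3 from some mutant patches to exclude a channel that opens without it.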